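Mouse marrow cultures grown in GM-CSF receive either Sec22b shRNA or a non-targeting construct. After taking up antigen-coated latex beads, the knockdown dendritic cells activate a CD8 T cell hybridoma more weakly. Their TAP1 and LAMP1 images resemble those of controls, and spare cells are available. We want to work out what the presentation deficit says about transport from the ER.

Start with what generates the readout. Presentation P can depend on ER delivery E and on storage endosomes S, which carry the aminopeptidase IRAP and syntaxin 6. For small changes, with unknown sensitivities a and b:

ΔP ≈ aΔE + bΔS.

Assigning everything to delivery requires bΔS = 0. However, IRAP loss alone quickens phagosome maturation and lowers presentation, so b cannot be dismissed. Nor do normal TAP1 and LAMP1 establish ΔS = 0, since Sec22b shRNA can spare both while nearly abolishing storage endosomes. We must therefore measure S.

Silencing varies between cells, providing a range of doses. Co-stain Sec22b with each storage marker and acquire matched, unsaturated stacks of ten or more planes. For every cell, plot mean Sec22b as x and mean marker intensity as y.

Flat plots at control levels make the second term unlikely to matter. Strong positive correlations for both markers mean it must stay, although its size remains unknown. Because off-target effects also scale with hairpin dose, and existing evidence involves just one hairpin, verify with resistant Sec22b or knockout.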